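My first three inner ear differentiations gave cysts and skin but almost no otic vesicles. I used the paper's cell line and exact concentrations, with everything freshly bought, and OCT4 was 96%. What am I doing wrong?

My best bet is the BMP4 dose, probably too much. Cysts and skin suggest that you made surface ectoderm, which then became epidermis instead of otic placode. BMP4 potency can vary tenfold or more between lots and suppliers, so the published dose often needs adjusting even with the same line.

Run one plate with 0, 0.625, 1.25, 2.5, 5, 10 and 20 ng/ml, using about ten aggregates each. On day 3, before they get too dense, image them in brightfield and average the outer epithelium's thickness at three points each. More BMP4 makes it thinner, so aim for about 36 µm (roughly 30 to 42). That target is for human 3,500-cell aggregates in E6 and may not hold in every lab, so keep neighbouring doses and check for SOX10 and SOX2-positive vesicles around day 21. Make up the stock with carrier protein, freeze single-use aliquots and reserve more of that lot.

The next suspect is a late or weak LDN and FGF2 step, which should steer that ectoderm away from skin. Try adding them a day earlier in a parallel set, and check that your concentrations allow for the medium already in the well. Less likely is poor Wnt activation or matrix support, so check the CHIR timing and keep Matrigel ice-cold until use.

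To separate these, stain for E-cadherin, TFAP2A, PAX8 and PAX2 around days 8 and 12, assuming human cells. Thin TFAP2A-positive epithelium without PAX8 points to BMP or the LDN and FGF2 step. Thickened PAX8-positive epithelium that never gains PAX2 or forms vesicles points to CHIR or Matrigel.

If no condition works, check the starting cell number and aggregate size against the paper, then thaw an earlier passage, since high OCT4 doesn't guarantee normal differentiation.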